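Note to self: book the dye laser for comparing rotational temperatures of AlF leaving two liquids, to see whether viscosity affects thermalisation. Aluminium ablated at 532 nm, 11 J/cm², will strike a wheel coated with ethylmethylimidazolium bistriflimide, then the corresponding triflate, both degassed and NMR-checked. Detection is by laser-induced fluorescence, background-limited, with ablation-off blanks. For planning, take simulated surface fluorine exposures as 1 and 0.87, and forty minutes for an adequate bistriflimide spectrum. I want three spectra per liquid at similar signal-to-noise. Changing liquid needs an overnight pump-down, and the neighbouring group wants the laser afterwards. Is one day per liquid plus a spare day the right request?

With background-limited detection, the time needed for a given signal-to-noise scales as the inverse square of the signal. If the triflate gives 0.87 of the bistriflimide signal, each spectrum takes about 53 minutes and three take under three hours. That fits easily into a day, but it assumes that AlF yield follows surface fluorine exposure.

Exposure only describes what an incoming aluminium atom can reach. It does not give the probability of abstracting fluorine or of the product escaping. Both anions carry fluorine in CF3 groups, which favours similar chemistry, but triflate has three fluorines to three oxygens, against six to four in bistriflimide, and oxygen competes strongly for aluminium. An ablation plume also contains fast atoms and ions that may react below the outermost layer. The triflate signal could therefore be well below 0.87. Degassing and NMR address contamination, and the blanks measure background, but none of them constrains this yield.

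The schedule tolerates only so much error. At half the bistriflimide signal, three spectra take eight hours. At a third they take eighteen, exhausting the spare day, and at a quarter they take thirty-two. These are possibilities rather than predictions, but accepting noisier spectra would weaken the temperature comparison. Running bistriflimide first would also conceal any shortfall until the second day, when the neighbours are already preparing to take over. Reversing the order costs no extra pump-down.

Request three firm days with two more held provisionally, and load the triflate first. On the first morning, measure a strong AlF feature against the blank and calculate the time an adequate spectrum will need. If three will fit within two days, release the provisional days immediately. If they need up to four days, keep the extension and run bistriflimide last. If even that is too little, switch to bistriflimide that night to establish whether the apparatus or the liquid is responsible, and hand the laser over early while you work on sensitivity.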